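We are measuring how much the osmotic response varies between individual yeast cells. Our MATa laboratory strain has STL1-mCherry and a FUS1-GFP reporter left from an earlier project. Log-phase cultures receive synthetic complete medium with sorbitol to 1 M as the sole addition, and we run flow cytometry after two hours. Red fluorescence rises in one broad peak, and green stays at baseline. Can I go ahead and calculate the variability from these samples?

Your cells received sorbitol without any pheromone, so you can proceed. Sorbitol becomes a concern when it is paired with high-dose alpha factor, because many cells then die and can pass for red reporter-positive cells. Carrying a mating reporter does not create that exposure, and sorbitol alone is normally well tolerated. There is no reason to change to KCl. Apply your usual debris and singlet gates, subtract the mean background from reporter-free cells, and divide the standard deviation of red fluorescence by its corrected mean. Compare that value across independent cultures.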